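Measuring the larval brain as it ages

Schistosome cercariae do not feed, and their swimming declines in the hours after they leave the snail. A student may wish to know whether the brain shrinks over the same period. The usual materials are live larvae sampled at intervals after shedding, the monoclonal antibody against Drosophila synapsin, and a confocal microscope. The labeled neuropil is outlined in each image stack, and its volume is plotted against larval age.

Most people would first open the tegument with Proteinase K. However, this enzyme impairs synapsin staining, probably by digesting the epitope, and lost signal can then be measured as lost volume. Leave it out. Fix every age group for 2 hours in 4% formaldehyde, rinse, and permeabilize for 20 minutes in 1% SDS in PBS before blocking and staining. Never treat a faint neuropil with digestion. Bright flame cells in a tubulin counterstain offer no reassurance either, because their labeling survives brief protease exposure that often erases tubulin labeling of nerves.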